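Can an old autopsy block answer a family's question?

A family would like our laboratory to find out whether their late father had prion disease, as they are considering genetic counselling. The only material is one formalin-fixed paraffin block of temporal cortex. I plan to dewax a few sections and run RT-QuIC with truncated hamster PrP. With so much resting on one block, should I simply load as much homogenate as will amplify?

No, because amplification alone could mislead this family. With fixed human cortex and your substrate, at least one assay produces signals in some prion-free samples at 10⁻² to 10⁻³ tissue.

Prepare your controls before using his block. For every block, including his, remove the surface with a fresh blade and change to another for sampling. Then titrate known cases against dozens of negatives with matching formic acid treatment. Choose the dilution that distinguishes them best, starting from 10⁻⁴, and verify it and the threshold on independent controls.

Test his sample in four wells. A positive needs two or more rising, with mean peak fluorescence over five standard deviations above the negatives' mean at that dilution. If one rises, run four more and assess all eight. If it reacts again, recut, since retesting the tube cannot exclude contamination.

Some real cases are missed at 10⁻⁴, so a negative would not rule out familial disease. Report the call at your validated dilution, and reserve sections for PrP immunohistochemistry in case it is negative or doubtful.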